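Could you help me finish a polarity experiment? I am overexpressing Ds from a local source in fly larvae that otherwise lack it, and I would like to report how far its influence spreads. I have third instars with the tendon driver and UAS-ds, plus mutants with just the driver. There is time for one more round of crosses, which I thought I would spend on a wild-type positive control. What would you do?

Spend those crosses on two ft− genotypes, one with your driver and identical UAS-ds, and one with driver alone, in matched backgrounds. Without Fat, Ds has no partner to signal through, yet distant rows can still change. Your present comparison would count such changes as spread, and a wild-type control would not expose them.

1. Collect at least five larvae per genotype, adding more if their variance would hide a weak effect.
2. Code the slides, confirm distances from cell outlines, and score each row as (anterior − posterior)/all denticles.
3. Within each mutant, subtract the driver-only mean from the expressing mean. Never share a baseline, because the mutants differ, particularly in rows 2–4.
4. Subtract the ft− shift from the ds− shift, and calculate a confidence interval across larvae.
5. Report the farthest distance with a convincing excess toward the source, provided the cells between also respond.

Confirm that ft− rows beside the tendons have not clearly repolarised. In your write-up, state that you assume similar nonspecific effects in both mutants.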